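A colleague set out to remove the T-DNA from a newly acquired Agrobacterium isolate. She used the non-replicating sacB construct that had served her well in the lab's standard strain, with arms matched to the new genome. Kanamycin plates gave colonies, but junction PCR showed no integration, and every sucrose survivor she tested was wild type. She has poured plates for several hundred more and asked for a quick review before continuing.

Screening more colonies is the customary response, but it assumes that the donor sometimes integrates. A suicide vector can work in one strain and give no crossovers in another, leaving nothing for screening or counterselection to find. Her colonies may reflect native kanamycin resistance, which plating untransformed cells would reveal.

She should rebuild on a replicating, borderless pVS1 backbone, which should give recombination many more generations to occur. Spectinomycin resistance and sfGFP, together flanked by direct FRT repeats, go between 1 kb arms. The backbone carries sacB, eforRed and another resistance gene. Both colors matter because resistance alone no longer indicates integration.

After selecting transformants, she should grow about eight separately overnight without antibiotics, then plate on M9 with spectinomycin and 10% sucrose. Green colonies lacking red should be restreaked and checked with primers outside both arms. An unstable Flp plasmid then removes the cassette, leaving one scar. She should cure that plasmid and sequence the genome.

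Evidence for this design is limited, so her first plates must guide how much she screens.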